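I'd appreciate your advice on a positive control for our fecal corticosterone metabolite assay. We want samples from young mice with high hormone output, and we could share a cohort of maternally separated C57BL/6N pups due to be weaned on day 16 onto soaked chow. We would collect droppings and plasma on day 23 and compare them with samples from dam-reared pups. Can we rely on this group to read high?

The soaked chow is what catches my eye. In separated C57BL/6J pups weaned on day 14, it leaves day 21 corticosterone and weight near control levels, while recovery gel alone raises the hormone and reduces weight. Your positive control might never rise.

Your substrain and timing differ, so allocate littermates from several separated litters to gel or chow, with humane endpoints for poor growth, and compare their plasma with dam-reared samples. If gel tops both, adopt it and document that diet as part of the treatment. If chow also gives a clear rise, keep chow. If neither does, choose another positive control.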